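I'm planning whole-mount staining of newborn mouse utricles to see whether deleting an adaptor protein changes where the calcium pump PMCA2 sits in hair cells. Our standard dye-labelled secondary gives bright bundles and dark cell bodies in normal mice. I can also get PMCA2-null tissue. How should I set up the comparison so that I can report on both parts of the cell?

Settle the detection before using your adaptor mutants, because cell bodies that are already dark cannot show a loss. In larval zebrafish hair cells, conjugated secondaries label bundle Cdh23 while missing a real cell-body pool. Whether that happens with PMCA2 or in mouse tissue isn't established, so check your own preparation.

Stain wild-type utricles two ways with the same primary. Give one set your standard secondary. Give the other a biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide, washing between reagents. Include PMCA2-null and no-primary samples in both sets.

If signal persists in those controls, resolve specificity first. If cell bodies stay blank both ways, report that loss there cannot be assessed. For the eventual comparison, process genotypes identically, score bundles and cell bodies separately, and never convert amplified intensity into a fold change in protein.

Keep your standard secondary if both methods show the same pools. If a cell-body pool appears only with amplification and drops in the controls, use amplification to compare the genotypes there.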